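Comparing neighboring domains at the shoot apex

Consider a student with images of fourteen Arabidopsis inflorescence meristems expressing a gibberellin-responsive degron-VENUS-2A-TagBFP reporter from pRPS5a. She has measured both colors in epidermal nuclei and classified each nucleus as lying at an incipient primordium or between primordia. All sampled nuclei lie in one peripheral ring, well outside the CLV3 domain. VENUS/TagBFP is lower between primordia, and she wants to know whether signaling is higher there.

A degradation sensor is read inversely: stronger signaling removes more VENUS, while TagBFP reports how much protein was produced. For this design, the known exception lies at the meristem center, where the ratio is reduced even without a degron. Comparisons of stem cells with the periphery therefore require a baseline from a nondegradable line.

The student's two groups both come from the peripheral ring, where the degron-free ratio is nearly even. The central drop enters neither measurement, so she can use the ordinary analysis without a spatial correction.

She should calculate VENUS/TagBFP for each nucleus and take the median for each class within each meristem. Dividing the value between primordia by the value at incipient primordia gives one number per plant. She then averages these numbers and bootstraps plants for a confidence interval, since nuclei from one apex are not independent replicates.

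An interval clearly below one supports higher gibberellin signaling between primordia. The conclusion concerns signaling, because degradation depends on receptors as well as on hormone concentration.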